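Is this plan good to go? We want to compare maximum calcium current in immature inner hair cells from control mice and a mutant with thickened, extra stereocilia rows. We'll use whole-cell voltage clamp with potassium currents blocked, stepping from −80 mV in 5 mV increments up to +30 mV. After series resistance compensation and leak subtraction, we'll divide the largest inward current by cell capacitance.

Seeking a maximum by increasing the stimulus in a malformed cell does ring a bell. If a stimulus reaches the responding parts unevenly, and more of it causes damage, the biggest response you see can fall short of what is available. That happens when transduction current is measured with a fluid jet in bundles like yours. Some rows probably move too little, and harder driving can separate them.

For that problem to arise, however, the stimulus must reach the channels by moving the bundle. Yours are voltage-gated calcium channels in the basolateral membrane, and you open them through the patch pipette. The compact cell body experiences the command voltage however the stereocilia are arranged, and nothing is pushing the rows apart.

Run it as written. Plot the current-voltage relation for each cell, take its inward peak, and compare current densities between genotypes.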